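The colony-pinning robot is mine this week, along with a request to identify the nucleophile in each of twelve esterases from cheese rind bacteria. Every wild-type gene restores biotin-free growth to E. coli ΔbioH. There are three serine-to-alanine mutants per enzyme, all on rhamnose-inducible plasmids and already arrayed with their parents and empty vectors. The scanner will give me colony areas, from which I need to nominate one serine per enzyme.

Most people would pin onto plenty of rhamnose and look for gaps in the array. But colonies need very little biotin, and an abundant enzyme can sometimes provide it even after losing its catalytic serine. I could end up measuring full-sized colonies everywhere.

I'll pin instead onto biotin-free glycerol minimal agar with 0.1 U/mL avidin, using a rhamnose series that starts at zero. A plate with biotin and no avidin will check viability and transfer. For each enzyme, I'll score the lowest dose at which its own wild type grows well and the vector doesn't, ideally zero. This promoter is tight, so some parents may need a little inducer.

A mutant that fails at that dose gets nominated, even if it catches up at higher doses. I can't assume that all twelve nucleophile mutants will catch up, since evidence for that rescue is sparse. If an enzyme's three mutants all grow at zero, I'll try glucose repression and recheck the parent. Nominations stay provisional until I've compared dilutions of purified mutant and parent, because unstable proteins also give small colonies.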